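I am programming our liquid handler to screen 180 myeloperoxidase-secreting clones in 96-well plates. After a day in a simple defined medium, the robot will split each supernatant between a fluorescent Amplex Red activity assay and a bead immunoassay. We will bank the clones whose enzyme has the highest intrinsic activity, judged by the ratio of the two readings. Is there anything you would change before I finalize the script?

Dispense catalase with the conditioning medium, and add another 50 nM when sampling. Each well generates its own hydrogen peroxide burden, irreversibly inactivating myeloperoxidase that your beads still detect. Unprotected, your screen could simply select the least oxidizing cultures.

Pilot concentrations near 0.5 µM on strong and weak producers, choose one where all their ratios stop rising, and confirm that plateau in your finalists. Use complete medium and shield the plates from light. Then script an antibody capture and wash ahead of Amplex Red, since leftover catalase would starve that reaction of peroxide.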